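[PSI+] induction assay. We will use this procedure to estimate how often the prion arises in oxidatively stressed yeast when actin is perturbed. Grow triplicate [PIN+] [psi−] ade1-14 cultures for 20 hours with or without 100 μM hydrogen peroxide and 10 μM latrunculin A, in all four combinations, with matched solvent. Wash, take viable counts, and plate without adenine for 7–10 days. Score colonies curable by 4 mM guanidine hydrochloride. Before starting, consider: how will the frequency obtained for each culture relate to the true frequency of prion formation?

Latrunculin A is present while new prions are forming and being passed on, and prolonged, strong disruption of actin can destabilize [PSI+]. Because the assay counts only prions that survive until plating, extensive curing would look like reduced formation.

The dose makes this an unlikely explanation for a large effect. At 10 μM, the drug is roughly ten to twenty times below the concentrations commonly used to dismantle the yeast actin cytoskeleton, and it gives a partial perturbation under which cells can keep growing. To create a false severalfold reduction, this mild treatment would have to remove every seed from most prion-carrying cells. Merely lowering the seed number would generally leave them able to form colonies, since seeds multiply again after the drug is washed out. Prions arising late in the culture also have few divisions in which to be lost. Some loss of fragile new variants is possible, but wholesale curing is not expected.

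The other steps deal with the main sources of miscounting. Viable counts correct for killing by peroxide or the drug, and matched solvent makes the four conditions comparable. Incubation for 7–10 days allows slower, weak [PSI+] variants to appear. Guanidine curing separates prion colonies from Ade+ revertants and suppressor mutants, which matters because peroxide is mutagenic.

For each culture, multiply the Ade+ count by the curable fraction and divide by the number of viable cells plated, allowing for dilution. Report all three replicates, since an early event can leave several descendants. The result is a frequency per viable cell, not a rate per division.

The frequency obtained should be a reasonable estimate of how often heritable [PSI+] has appeared in each culture. Expect peroxide to raise it. If latrunculin A substantially blunts that rise, relative to the corresponding unstressed cultures, read this as reduced prion formation when actin is perturbed.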